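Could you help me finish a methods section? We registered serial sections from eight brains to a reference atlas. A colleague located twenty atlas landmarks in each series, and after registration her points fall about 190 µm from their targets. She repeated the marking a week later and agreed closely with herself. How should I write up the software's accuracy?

Quoting 190 µm as software error could overstate it severalfold, because your colleague may be reproducibly choosing the wrong spots. First cut virtual sections from the atlas, with realistic tilt, distortion and contrast, recording their true mapping G. Have her mark them blind, and run your unchanged registration to get T. Given target a, true section location s and her mark h, calculate |G(h) − a| for her, |T(s) − G(s)| for the software and |T(h) − a| for both. Publish all three, noting that virtual sections favour the software, and call your 190 µm combined error.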